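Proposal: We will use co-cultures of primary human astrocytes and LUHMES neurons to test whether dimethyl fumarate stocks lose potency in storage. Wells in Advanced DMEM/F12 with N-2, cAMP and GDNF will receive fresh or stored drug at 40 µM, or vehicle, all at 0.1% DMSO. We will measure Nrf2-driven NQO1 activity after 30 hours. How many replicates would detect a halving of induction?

Review: Solvent effects are the usual objection, but DMSO is equal throughout. My concern is that the calculation assumes room to respond in a medium designed for another cell type. When the surroundings keep a pathway running, manipulating it changes little. A sphingosine kinase inhibitor, for instance, can look weak in cultured cells, possibly because serum provides the lipid that the enzyme makes.

If your medium keeps Nrf2 running, fresh and degraded stocks will both resemble vehicle, and a spoiled stock could pass as equivalent. Advanced DMEM/F12-based neuronal medium can do this to human astrocytes, for unknown reasons. Expect essentially no induction, however many wells you use.

The baseline rises even without neurons, cAMP or GDNF, so please try another base before omitting supplements. Give astrocytes alone fresh drug or vehicle for 30 hours in maintenance medium, your medium and Neurobasal/B-27. Look for an unraised baseline and preserved induction. Then verify differentiation and induction in co-culture, and calculate replicates from that effect and its variance.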